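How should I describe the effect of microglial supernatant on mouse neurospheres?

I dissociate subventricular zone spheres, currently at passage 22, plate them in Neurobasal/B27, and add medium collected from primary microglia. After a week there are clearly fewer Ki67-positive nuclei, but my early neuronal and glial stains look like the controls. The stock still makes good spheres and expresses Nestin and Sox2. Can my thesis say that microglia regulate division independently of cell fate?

Not yet, because your culture conditions might be unable to reveal a fate change. Human neural stem cells given monocyte-conditioned medium can slow their division in Neurobasal/B27 without showing the rise in lineage markers that appears in KnockOut DMEM/F-12. Cultures as old as yours can also lose the glial response. Healthy spheres, Nestin and Sox2 do not rule that out. The evidence is preliminary and may not transfer to mice, but you can check it directly.

Most importantly, thaw an early vial, below passage 10, and split it between your present medium and KnockOut DMEM/F-12 containing 2% B27. Treat both from a single serum-free microglial harvest at 5%, 12.5% and 25% for eight days. Each dose needs a control made from medium incubated without microglia, and each base needs a known differentiation inducer.

Then fit percent positive ~ conditioning × basal medium × dose + (1 | experiment) for every stain. Look at the interaction terms, since two media can have similar averages and different dose responses.

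If only the inducer raises lineage markers in both bases, your claim is much stronger. Meanwhile, name the medium and passage in your thesis and say that masking remains possible.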